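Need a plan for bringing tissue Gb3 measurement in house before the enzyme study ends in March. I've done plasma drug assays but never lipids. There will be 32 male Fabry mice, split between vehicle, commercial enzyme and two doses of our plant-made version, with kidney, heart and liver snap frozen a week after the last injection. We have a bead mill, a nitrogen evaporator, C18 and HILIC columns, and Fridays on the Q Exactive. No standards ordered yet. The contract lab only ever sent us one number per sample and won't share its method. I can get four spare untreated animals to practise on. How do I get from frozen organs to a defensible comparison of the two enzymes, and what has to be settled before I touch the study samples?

Build a targeted C18 assay on the Q Exactive. Order a Gb3 reference mixture and C17:0 or isotope-labelled Gb3 internal standard now, and find some wild-type tissue.

Bead mill whole organs, or consistent portions, in nine volumes of cold water. Spike 50 µL with internal standard, extract with chloroform/methanol/water at a final 8:4:3 in glass, dry the lower phase under nitrogen and redissolve in methanol. Start with a 15 minute gradient from aqueous methanol to methanol/isopropanol, with 5 mM ammonium formate, at 50 °C. Acquire positive full scans over m/z 900 to 1250 at 70,000 resolution. Sum a fixed list of C16 to C26 isoforms and adducts within 5 ppm and report per mg protein.

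Totals suffice for heart and liver. For kidney, also report non-, mono- and di-hydroxylated Gb3 separately, because the hydroxylated classes barely respond to infused enzyme and make different enzymes look alike in the total. Each hydroxyl adds 15.995 Da, and potassium adducts sit only 0.021 Da from hydroxylated sodium adducts, so check retention times.

Spend three or four Fridays on the spares. Before touching study samples, establish dilution linearity, recovery, carryover, stability and between-day CV below 15%. Mix Fabry and wild-type homogenates for low QCs, since treated liver may be nearly blank. Also fix your primary endpoint (I'd choose non-hydroxylated kidney Gb3), acceptance rules and equivalence margin, and measure both enzymes' activity side by side.

Run each organ as one blinded, randomized batch with calibrators and pooled QCs. Check whether the hydroxylated classes stay near vehicle levels with both enzymes. Compare enzymes at matched dose as a ratio with its confidence interval, because a nonsignificant difference with eight per group doesn't establish equivalence. Keep spare homogenate for the contract lab in case validation slips past January.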